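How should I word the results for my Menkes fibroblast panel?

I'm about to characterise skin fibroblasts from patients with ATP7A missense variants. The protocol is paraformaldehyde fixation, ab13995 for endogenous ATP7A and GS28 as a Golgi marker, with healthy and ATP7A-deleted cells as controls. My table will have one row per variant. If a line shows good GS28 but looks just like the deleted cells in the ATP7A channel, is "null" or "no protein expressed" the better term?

**Best answer**

Neither. From those images, all you can write is "not detected by staining, protein level unknown". Some missense lines look blank with that protocol and still give a perfectly ordinary Western band. Expect this in about one in three of your blank lines. Others may have only slightly reduced protein. Good GS28 shows that the cells were stainable, but it doesn't measure their ATP7A.

To fill in the table, run a blot:

1. Put 25 µg of lysate from each blank line on a gel, with your healthy and deleted cells next to them.
2. After transfer, probe with ab13995 (1:1,000) and anti-GAPDH (1:5,000) overnight at 4 °C.
3. Find the band that healthy cells have and deleted cells lack, and compare its strength across lanes, allowing for GAPDH.

**If the band looks normal,** you have excluded protein loss. Write "protein present, location unresolved". The protein might be scattered away from the Golgi, though nobody has shown that. To name a trafficking defect you would need to locate it, and fractionation or surface labelling is what I'd try first.

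**If the band is weak or missing,** measure the mRNA and sequence RT-PCR products that span the mutated exon. Do the sequencing even when the amount is normal, since a change that looks like missense can cause exon skipping without lowering total transcript. That is also why qPCR can't stand in for the blot. Compare with healthy cells, where some exon 10 skipping is normal.

**If protein is low but mRNA amount and splicing are normal,** compare cultures at 30 °C and 37 °C, or with and without about 20 µM bortezomib for 20 hours. A stronger band supports instability, and no increase leaves the cause unknown.

Give staining and blotting separate columns, and write "no detectable protein" only where the band is missing too.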